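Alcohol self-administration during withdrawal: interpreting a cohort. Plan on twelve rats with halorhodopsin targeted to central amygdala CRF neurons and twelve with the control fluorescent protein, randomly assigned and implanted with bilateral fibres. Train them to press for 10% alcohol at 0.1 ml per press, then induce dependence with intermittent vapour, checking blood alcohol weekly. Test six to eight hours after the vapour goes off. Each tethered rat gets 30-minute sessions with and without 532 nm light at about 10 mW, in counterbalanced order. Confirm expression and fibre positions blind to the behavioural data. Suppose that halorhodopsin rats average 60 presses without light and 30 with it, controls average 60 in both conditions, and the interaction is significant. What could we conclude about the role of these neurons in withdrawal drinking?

I'll start with the amounts. Sixty presses deliver 6 ml, or about 0.47 g of ethanol, roughly 1 g/kg for a 450 g rat. Halving that is a substantial change, assuming the rewards are drunk.

Could silencing simply make the rats worse at pressing? If pressing and drinking take roughly five to ten seconds per reward, sixty rewards occupy five to ten minutes of the thirty available. To cap the total at thirty, each cycle would have to take about a minute, a six- to twelvefold slowing. Even allowing for drinking being concentrated early, that requires a marked impairment. These neurons influence stress and defensive behaviour, but I wouldn't expect silencing them to cause such a deficit. A subtler fall in general reward seeking is possible, and would concern how selective their role is.

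I also wonder about heat, since 10 mW could warm nearby tissue by roughly a degree or two. But the controls receive the same light and stay at sixty presses, so neither heating nor visual distraction explains the interaction. Counterbalancing covers session order and the progression of withdrawal.

I would conclude that activity in central amygdala CRF neurons supports alcohol self-administration in dependent rats during acute withdrawal, with inhibition reducing responding by about 50%. Motor impairment is an unlikely explanation. The result doesn't establish that CRF peptide itself is responsible, or that the role is unique to alcohol or dependence. Those further claims would need receptor manipulation, a saccharin comparison and nondependent rats, respectively.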